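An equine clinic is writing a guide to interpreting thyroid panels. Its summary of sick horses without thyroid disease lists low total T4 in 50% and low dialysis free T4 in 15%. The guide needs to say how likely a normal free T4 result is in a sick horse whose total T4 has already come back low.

Answering 85% would count horses with normal total T4. Suppose low free T4 (fraction f) occurs only alongside low total T4 (fraction t), and high values are rare. Then f/t of the subgroup tests low, leaving p = 1 − f/t normal, here 70%.

In dogs, this proportion varies inexplicably from about 40% to nearly 100% and can shift with measurement conditions. That mixed evidence may not transfer, so check your laboratory's paired equine results. Retest after recovery before diagnosing hypothyroidism. The canine interval, two to four weeks after discharge, needs confirming for horses.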